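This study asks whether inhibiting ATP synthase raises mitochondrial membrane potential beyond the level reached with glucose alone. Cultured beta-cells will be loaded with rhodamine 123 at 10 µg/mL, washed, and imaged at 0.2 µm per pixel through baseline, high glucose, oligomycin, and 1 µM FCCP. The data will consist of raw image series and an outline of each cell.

The primary outcome will be fluorescence in a nuclear region verified to be free of mitochondria. Whole-cell intensity is unsuitable because it assumes that quenching keeps mitochondrial brightness constant. Mitochondria supply most of the light, and oligomycin can dim them without changing potential.

We will spatially high-pass filter each series to isolate mitochondria, make a maximum projection over time, and draw nuclear regions that mitochondria never enter. These regions will be measured in unfiltered, background-subtracted frames and divided by baseline. Nuclear dye follows cytosolic dye, so a decrease will count as hyperpolarization, provided FCCP produces an increase.

Filtered mitochondrial and whole-cell traces will be plotted alongside. If both decline while the nucleus stays level, the step will not count as hyperpolarization, however well it replicates. The artifact is established only in insulinoma lines, so this comparison will also test for it in any primary cells.

Where nuclei cannot be resolved, the oligomycin step will remain uninterpreted. Results will be reported as semiquantitative and confirmed with calibrated, nonquenching TMRM.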